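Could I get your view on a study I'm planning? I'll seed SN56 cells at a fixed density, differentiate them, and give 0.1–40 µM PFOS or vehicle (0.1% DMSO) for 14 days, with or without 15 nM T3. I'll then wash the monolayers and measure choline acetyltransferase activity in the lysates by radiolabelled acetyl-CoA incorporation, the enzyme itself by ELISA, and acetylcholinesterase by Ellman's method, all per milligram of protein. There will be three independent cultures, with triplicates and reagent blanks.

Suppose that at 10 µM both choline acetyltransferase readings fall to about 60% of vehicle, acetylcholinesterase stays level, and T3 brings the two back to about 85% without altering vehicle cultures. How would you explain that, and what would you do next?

The two choline acetyltransferase (ChAT) measurements constrain the explanation. Activity and immunoreactive protein fall together, so activity per unit of enzyme is roughly unchanged. Direct inhibition by PFOS would instead lower activity while sparing the ELISA signal.

Cell death is the obvious alternative, since fewer neurons would yield less enzyme. However, washing removes detached cells, and expressing results per milligram of protein corrects for a smaller population. To produce a reading of 60%, about 40% of the lysate protein would have to come from ChAT-free debris, or death would have to strongly favour ChAT-rich cells. Neither is likely in a washed, clonally derived line, especially with acetylcholinesterase holding steady. Some cells may die, but that is a poor explanation for this pattern.

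The rescue could also reflect an independent boost from T3 that simply offsets the loss. That would require a rise of about 40%, from 60 to 85, which should have appeared in vehicle cultures unless their response was already at its ceiling. The unchanged controls therefore favour T3 counteracting the PFOS effect, although they do not show where the two interact.

The likeliest reading is that PFOS lowers the amount of ChAT in surviving cells, and that T3 restores about 60% of the deficit. This fits reduced thyroid hormone signalling as a contributor, without proving it, and the remainder could reflect insufficient T3 or another mechanism. Next, measure ChAT mRNA and a T3-responsive transcript such as Klf9 or Hr in all four conditions, with viable cell counts alongside. Then run a T3 dose series and test whether thyroid receptor knockdown or antagonism abolishes the rescue. If thyroid signalling is responsible, both transcripts should fall with PFOS and recover with T3. If ChAT mRNA stays level, examine translation and turnover of the enzyme.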